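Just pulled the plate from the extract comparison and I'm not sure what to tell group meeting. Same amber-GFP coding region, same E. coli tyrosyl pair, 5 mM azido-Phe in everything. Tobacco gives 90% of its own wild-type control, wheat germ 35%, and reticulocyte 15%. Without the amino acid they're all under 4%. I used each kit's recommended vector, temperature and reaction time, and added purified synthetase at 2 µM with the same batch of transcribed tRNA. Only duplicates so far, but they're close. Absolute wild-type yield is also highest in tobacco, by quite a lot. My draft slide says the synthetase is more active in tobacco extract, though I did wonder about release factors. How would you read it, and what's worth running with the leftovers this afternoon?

I'd change the slide to "Tobacco gave the highest wild-type yield and relative amber suppression under each kit's recommended conditions (n = 2, minus-synthetase control pending)." In tobacco BY-2 lysate, azido-Phe and this tRNA can give substantial suppression without added synthetase, probably because host enzymes charge the tRNA. That signal also vanishes without the amino acid. So the gap is convincing, and the low backgrounds support azido-Phe incorporation, but neither establishes that your synthetase is more active.

Release factors could contribute too, as could differences in how well the transcribed tRNA survives and functions. Vector, temperature and time also differ, and normalizing to wild type doesn't fully cancel those.

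This afternoon, run each extract with 0, 0.5, 2 and 6 µM synthetase, keeping the storage buffer volume constant. Add one condition with threefold tRNA at 2 µM enzyme, one without tRNA, a no-template blank and a wild-type control. Include a minus-azido-Phe well at the top enzyme dose to catch mischarging. If leftovers are tight, prioritize zero enzyme, the original condition and extra tRNA, alongside wild type. Take early readings if you can, but let tobacco run its usual time before comparing endpoints.

Strong tobacco signal without enzyme, provided it needs the tRNA, would point to endogenous charging. Only a reproducible rise above that shows your enzyme works. If tobacco stays near 90% throughout, your enzyme's activity could be masked, so repeat the titration with less azido-Phe or tRNA. If more enzyme rescues wheat germ or reticulocyte, charging is limiting there, while rescue by tRNA points to its supply or stability. If neither helps, termination or poor use of the tRNA by that translation system becomes more likely. Testing release factors directly means depleting or inhibiting eRF1, so leave that as a proposed follow-up.

For the meeting, show the individual duplicates and absolute yields beside the percentages. Hemoglobin absorbs GFP's excitation and emission light, so spike the same amount of GFP into each blank extract before comparing fluorescence-based yields. Whatever the mechanism, tobacco is your best choice for making the protein.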